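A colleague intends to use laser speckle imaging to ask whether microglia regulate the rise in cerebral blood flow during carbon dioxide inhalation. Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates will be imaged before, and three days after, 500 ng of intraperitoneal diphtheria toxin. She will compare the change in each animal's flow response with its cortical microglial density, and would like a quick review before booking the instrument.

The stimulus enters through the lungs, and the lungs lose cells in this cross. Her dose depletes interstitial macrophages and some monocytes there as well as reducing microglia. Whether that alters the flow response is an open question, and a camera aimed at the cortex cannot answer it. Nor can a correlation with microglial density.

She should take lung depletion as given and measure it in a parallel cohort at 24 hours. Interstitial macrophages are CD11b-positive and CD64-positive, and must be distinguished from CD64-negative monocytes and CD11c-high alveolar macrophages.

The first control to attempt, although its worth has yet to be shown, is to image both genotypes after 50 ng. This depletes interstitial macrophages while preserving microglia, which she should verify on days 1 and 3 respectively. An altered response in just the receptor-bearing mice would then show that microglial loss is unnecessary. An effect limited to 500 ng might still come from monocyte loss or more severe lung depletion.

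I recommend booking enough sessions for both doses.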